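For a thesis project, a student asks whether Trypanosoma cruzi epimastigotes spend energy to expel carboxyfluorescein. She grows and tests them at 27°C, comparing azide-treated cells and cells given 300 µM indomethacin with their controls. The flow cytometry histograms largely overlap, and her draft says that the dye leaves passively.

**1. Why is her conclusion premature?**

A temperature that suits growth can be poor for detecting transport. At 27°C, controls probably export so slowly that they resemble inhibited cells. At 37°C, the same treatments can put several times more cells in the bright gate. Her indomethacin dose is also too low.

**2. How should she repeat the experiment?**

She should work at 37°C, alongside a 27°C arm representing the insect. She needs about 600 µM indomethacin in RPMI during loading and efflux. Separately, she should pretreat with 40 mM azide for an hour, keeping those cells and their controls in glucose-free PBS throughout. All samples receive 5 µM carboxyfluorescein diacetate for 30 minutes, a wash and 30 minutes without dye before chilling.

**3. What would overturn her draft?**

Clear extra retention with both treatments would support active export. She should count cells above each matched control's 95th percentile and subtract the control's percentage. Cells must remain viable at 37°C, and aliquots taken after loading must show that they did not simply start brighter.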